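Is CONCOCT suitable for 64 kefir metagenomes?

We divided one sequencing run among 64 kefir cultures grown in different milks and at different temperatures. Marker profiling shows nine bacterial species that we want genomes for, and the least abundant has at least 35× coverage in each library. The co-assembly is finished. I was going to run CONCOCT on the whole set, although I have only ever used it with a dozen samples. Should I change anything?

Your plan is fine, and you can keep all 64.

Sample number becomes a concern when a fixed budget is spread so thinly that contigs receive only a handful of reads per library. CONCOCT adds pseudocounts and fits Gaussian clusters to log profiles, which near zero reflect chance and the pseudocount as much as abundance. At 1–2× per sample, I would suggest fewer, deeper libraries or a multinomial mixture fitted to raw counts.

Your scarcest target, however, has 35× everywhere. With 150-base reads, even a 1 kb contig collects over 200 reads per culture. Its logarithm is stable and the pseudocount is negligible, so dropping cultures would just discard useful contrasts.

Here is the usual workflow:

1. Remove contigs shorter than about 1 kb, and cut long ones into 10 kb pieces with CONCOCT's helper script.
2. Map each library separately to the original co-assembly, then sort and index the alignments.
3. Build a coverage table for the pieces, with one column per culture. Do not merge the columns, because differences between cultures help distinguish the species.
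4. Run CONCOCT with that table and the matching sequences.
5. Merge the assignments back onto the original contigs and export the bins.
6. Estimate completeness and contamination from single-copy genes.
7. Compare the bins with reference genomes, checking that contigs within each bin agree taxonomically and that your nine species are represented.

Look closely at any bin with duplicated markers. Related strains, or organisms that rise and fall in proportion, can stay mixed even at your depth.

Reports on how sample number affects binning are mixed. For a direct check, simulate a similar community at your total depth, divide it among 5, 10, 20, 40 and 64 samples, and compare precision, recall and adjusted Rand index. I would expect little or no penalty at 64.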